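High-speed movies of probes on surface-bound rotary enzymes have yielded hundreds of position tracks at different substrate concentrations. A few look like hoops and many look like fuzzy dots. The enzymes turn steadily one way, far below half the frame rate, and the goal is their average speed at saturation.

A quick estimate from hoops alone can understate Vmax despite a convincing fit, because hoops may be a slow minority of rotors. Every rotor's track is a circle plus noise. Small circles blur into dots, where angle tracking loses turns. However, rotation has a direction, while noise has none. In the power spectrum of x + iy, forward power F minus reverse power R therefore cancels noise on average. Select probes whose sum(F − R)/sum(F + R), above drift frequencies, exceeds nearly all substrate-free control scores. Take each speed from the center of a Gaussian fitted to F − R, then average.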